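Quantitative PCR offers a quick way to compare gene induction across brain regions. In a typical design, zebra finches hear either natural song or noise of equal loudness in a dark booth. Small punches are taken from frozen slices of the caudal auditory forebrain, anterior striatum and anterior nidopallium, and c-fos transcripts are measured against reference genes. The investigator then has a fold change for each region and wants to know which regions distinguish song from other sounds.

Taken at face value, these fold changes can make a movement area appear selective for song. If song provokes more hopping than noise does, activity-induced genes will rise around the anterior song nuclei for that reason alone. Darkness does not stop hopping, and matching loudness does not match behavior.

Measured stillness must therefore decide which birds are compared. Film under infrared light and count hops, steps and wing movements during the session and the hour before, blind to stimulus. Before running any PCR, derive a cutoff from resting birds, since no validated one exists. Retain awake nonsingers below it in each group, process movers separately, and report exclusions, which may favor less responsive animals.

Build these losses into the design. Keeping n birds requires about n/p, where p is the fraction that qualifies. At one half, ten usable listeners require twenty birds. Evidence for that rate is sparse, so pilot each stimulus.

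Finally, keep alternate slices for histology, because one punch can mix neighboring auditory and movement tissue. Attribute a difference to sound only when it holds among still birds.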